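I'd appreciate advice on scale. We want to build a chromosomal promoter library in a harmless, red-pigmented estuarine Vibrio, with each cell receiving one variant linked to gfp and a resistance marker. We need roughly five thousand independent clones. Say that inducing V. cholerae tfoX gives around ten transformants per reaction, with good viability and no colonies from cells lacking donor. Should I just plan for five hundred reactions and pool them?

First find out whether inducing qstR as well would spare you most of that work. Natural transformation requires QstR alongside TfoX, and a low but real yield can mean that QstR is limiting. Relieving that limit can bring upwards of a hundred times more transformants, although you will have to see whether it does so in your species.

Introduce pCS32, which carries both genes under IPTG control, and test it beside your present plasmid in several independent cultures. Use LB with 200 mM NaCl, 23.14 mM MgCl2 and 4.2 mM KCl added, at 30°C, and begin with 100 μM IPTG. Transform with 300 ng of one linear library construct in 28 g/liter Instant Ocean. Include a strong transformer and no-DNA samples, and score resistant colonies per viable cell.

If neither plasmid performs well, check quorum sensing with PluxCDABE-gfp in a cured copy. A low signal with an intact LuxR-type regulator makes luxO deletion, still with tfoX induction, the next thing to try. If co-expression gives a large increase, adopt it and divide five thousand by the new yield to set your reaction count.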